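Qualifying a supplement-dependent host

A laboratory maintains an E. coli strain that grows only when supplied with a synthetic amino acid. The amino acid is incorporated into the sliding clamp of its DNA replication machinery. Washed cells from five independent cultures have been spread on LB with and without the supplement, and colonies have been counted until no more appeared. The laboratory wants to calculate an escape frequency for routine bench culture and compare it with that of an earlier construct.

Use the LB counts and calculate the frequency in the ordinary way. Restreak candidates on unsupplemented LB, then divide the confirmed number by the viable cells plated, as determined from the supplemented plates. Where nothing grew, state a 95% upper bound of three divided by the cells plated. Treat the earlier construct identically, and give the frequencies and their ratio with confidence intervals that reflect variation among cultures.

LB does become suspect when containment works by withholding a cell-wall precursor, such as D-alanine or diaminopimelate. Escapees from those safeguards probably have weak walls and can burst before forming colonies, which warrants parallel counts on protective agar containing sucrose and magnesium.

Here the supplement supports a replication protein. The supply of wall precursors is intact, so that reason for adding protective plates is absent, and the undercount associated with wall auxotrophs gives no basis for adjusting these numbers. Record the medium, temperature and incubation time with the result, since any escape frequency describes the conditions under which it was measured.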